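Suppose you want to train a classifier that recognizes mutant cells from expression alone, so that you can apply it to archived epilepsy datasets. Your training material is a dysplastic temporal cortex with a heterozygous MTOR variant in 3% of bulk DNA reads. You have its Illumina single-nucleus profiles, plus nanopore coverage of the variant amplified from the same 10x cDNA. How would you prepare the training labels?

Most of you would first look up each long read's barcode, call a consensus and start training. But those permissive labels can contain far more mutants than the tissue does, and your classifier inherits the mistakes. With this DNA result, roughly 3% to 6% of genotyped nuclei should score mutant. Several times that calls for tougher read and UMI thresholds.

So make a second, strict set of labels, counting a molecule only when Illumina also saw its barcode and UMI on MTOR. Those labels alone tell you which cell types contain mutants, and types with scant coverage remain open questions. Should microglia show up, go to DNA before throwing them out, because the field is divided on whether they carry such variants.

Only then bring back the larger permissive set, to find candidate features by contrasting mutant and reference-only nuclei inside each carrier type. Keep genes that move the same way under strict labels. We don't yet know how often strict labels are wrong, and reference-only nuclei hide some mutants, so test the classifier against joint DNA and RNA measurements.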